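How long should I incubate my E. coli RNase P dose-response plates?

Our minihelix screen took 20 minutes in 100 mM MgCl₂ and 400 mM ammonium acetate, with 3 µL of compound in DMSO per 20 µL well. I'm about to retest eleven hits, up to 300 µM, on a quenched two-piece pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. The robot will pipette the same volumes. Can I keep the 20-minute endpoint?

You can't choose a time until you've dealt with that 3 µL, which is 15% DMSO. Minihelix cleavage at high ionic strength can shrug off twice that, but the mimic in your new buffer may start slowing above 2% or so. I'd expect a very sluggish plate, and waiting longer would still mean measuring a solvent-inhibited enzyme.

The exact cutoff isn't well mapped, so spend a few wells on the new assay with 0, 0.5, 1, 2, 5, 10 and 15% DMSO. Divide the starting slopes by the 0% slope, and use only levels that give about one.

Your 300 µM top dose needs a 30 mM stock to get down to 1% DMSO. If the stock you need is beyond your compounds' solubility, weigh out fresh material into PEG 200. Adding 2 µL of a 3 mM stock gives 300 µM in 10% PEG. Confirm that it dissolves, and titrate PEG too.

Now take your endpoint from the straight part of a time course in that solvent. Always include no-solvent wells, and back up the hits with a denaturing gel.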